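Testing whether a drug acts through paired BRAF kinase molecules is the purpose of the interface mutation R509H. However, it also weakens binding of some inhibitors, probably because the interface and drug pocket are coupled. A lost response may simply mean less bound drug.

Likewise, the S94A mutation is meant to separate the gene regulator YAP from its partner TEAD. It also weakens association with SRF, another partner, so responses that need SRF can be attributed to TEAD.

Both tools remove more than their labels promise, exaggerating the labeled function's importance.

**Exercise.**

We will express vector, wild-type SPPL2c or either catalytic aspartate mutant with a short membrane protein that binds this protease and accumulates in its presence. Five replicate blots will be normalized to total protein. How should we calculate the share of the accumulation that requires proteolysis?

**Solution.** The label here is "cannot cleave", and the unlisted casualty, corresponding to drug or SRF binding, may be the hold on the target. Both aspartates can be needed to bind and protect an uncleaved partner. An effect owing nothing to cleavage could therefore score as wholly proteolytic, and these samples can show only that the residues are required.

Include a PAL-motif mutant with both aspartates intact, and confirm its inactivity on a known substrate. Measure each construct's binding by co-immunoprecipitation, corrected for target recovered. Then report the retained effect, R = (mutant − vector)/(wild type − vector), with its uncertainty. R near one for any inactive mutant shows that proteolysis is unnecessary. R near zero for all favors proteolysis, provided that they still bind.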